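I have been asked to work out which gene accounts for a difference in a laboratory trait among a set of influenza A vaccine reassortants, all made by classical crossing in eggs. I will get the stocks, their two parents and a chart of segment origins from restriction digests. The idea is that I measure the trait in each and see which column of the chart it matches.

A matching column won't be enough. I should expect amino acid changes in nearly all these stocks, and occasionally both parents' copies of a segment where the chart lists one. Either could produce the trait.

So I need Sanger reads of all eight segments, from the same passage I measure and from these particular parents. I'll note the substitutions and view the traces at each distinguishing site. If both alleles recur along a segment, I'll repeat from fresh RNA with a no-template control. If that holds up, I'll try plaque purification and type and measure several subclones.

Clean traces only exclude what I can detect, so I'll find my limit with known parental mixtures. For an additive readout on a linear scale, the hidden share needed is f = (observed − A)/(B − A), with A the assigned parent's value and B the other's. I can dismiss mixture if f is clearly above my limit, though never for a growth assay that a minority could take over.

Finally, I'll request independently derived reassortants, check them for shared mutations, and name a gene only if the trait follows it across verified clones.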